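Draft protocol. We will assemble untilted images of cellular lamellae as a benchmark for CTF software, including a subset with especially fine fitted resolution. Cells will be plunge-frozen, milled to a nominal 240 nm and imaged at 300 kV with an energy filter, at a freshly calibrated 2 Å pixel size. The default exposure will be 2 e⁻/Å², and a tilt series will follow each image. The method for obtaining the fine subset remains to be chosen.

Comments. A wrong pixel size is the familiar threat to a CTF benchmark, but the calibration deals with it. The harder matter is that fine structure is wanted from a projection through considerable depth. Such a measurement has two limits: noise, which falls with exposure, and disagreement among the superimposed layers, which does not.

In these lamellae, the layers differ in defocus, and this probably flattens the outer Thon rings. Filling the gap in the protocol with longer exposures would yield a subset labelled fine whose fits extend no further than the rest.

For untilted lamellae, even an increase from about 1 to 9 e⁻/Å² raises the confidence score with little change in fitted resolution. The latter correlates with local thickness, so try preparing the subset by thinner milling:

1. From existing series, take the image at zero tilt relative to the lamella plane, and list score and fitted resolution in separate columns.
2. Measure local thickness in each tomogram, and plot fitted resolution against it.
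3. Mill to the thickness that corresponds to the resolution wanted, or select areas already that thin. Lacking data, start at no more than about 180 nm, treating this as provisional.
4. Collect at the same dose as the main set, verify that the areas are thinner and fit further, and admit images to the subset by fitted resolution alone.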